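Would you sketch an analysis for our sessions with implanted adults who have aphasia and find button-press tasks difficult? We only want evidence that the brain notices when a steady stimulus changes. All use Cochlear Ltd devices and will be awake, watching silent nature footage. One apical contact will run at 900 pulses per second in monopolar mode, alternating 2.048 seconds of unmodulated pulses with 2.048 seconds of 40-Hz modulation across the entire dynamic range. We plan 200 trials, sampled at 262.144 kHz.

Most people would start by averaging the EEG around modulation onset and looking for the cortical change response, and that is what you should do.

That approach runs into trouble with partial modulation. In adults with your device and settings, it usually finds nothing at 25–75% of the dynamic range, even though most have neural activity following the modulation at 50–75%. Thresholds built on it therefore undersell encoding. You are using the entire range, where the two kinds of response turn up about equally often in 200 trials. You also ask only whether a change was registered, which is exactly what the change response shows.

Here is the sequence I would follow.

1. Match the two segments for loudness, using a picture scale if that helps, so that a loudness step doesn't drive the response.
2. Collect the 200 trials with a trigger at every modulation onset.
3. Analyze the mastoid on the side away from the stimulating implant, with Cz as reference. Channels beside the implant remain contaminated after cleaning.
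4. Replace the samples from 100 µs before each pulse onset to 900 µs after it by linear interpolation. Your pulses are about 1.11 ms apart, so this leaves a short stretch of EEG between them.
5. Cut the recording into trials, rank them by peak-to-peak amplitude and drop the largest 5%, leaving 190.
6. Apply a 14-Hz low-pass filter, which keeps the slow cortical wave and suppresses the 40-Hz component.
7. Divide a prespecified window covering the first few hundred milliseconds after onset into several bins. Take each trial's mean voltage in each bin, and test those values jointly against zero with Hotelling's T² at 0.05.

For each significant result, show the averaged waveform and write that the cortex registered the change, rather than that it tracked the modulation. Go ahead and schedule the sessions as designed.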